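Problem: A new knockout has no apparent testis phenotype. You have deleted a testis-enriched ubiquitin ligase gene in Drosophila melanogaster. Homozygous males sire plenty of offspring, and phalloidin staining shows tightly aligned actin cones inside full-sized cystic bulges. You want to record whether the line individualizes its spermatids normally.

Action: Record it as unresolved. All three signs can persist while about half the cysts fail, because cones can travel without enclosing spermatids and the successful cysts supply sperm. How commonly this happens is unknown. Examine testis cross-sections by transmission electron microscopy, using several mutants and matched controls aged two to four days. Choose mature cysts, which lie centrally and have dark major mitochondrial derivatives. Score whether all 64 spermatids have their own membranes, then separately score retained cytoplasm. Write "normal" only if both defective fractions per male match controls within a preset margin.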